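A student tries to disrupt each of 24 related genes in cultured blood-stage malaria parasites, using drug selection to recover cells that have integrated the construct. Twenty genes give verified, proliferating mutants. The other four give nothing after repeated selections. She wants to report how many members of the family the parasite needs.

**1. How many failures would she expect if none of the genes were essential?**

She would expect about four. Selection-linked integration can fail for roughly one dispensable gene in six, even with repeats, because a troublesome construct or locus affects every dish. That rate rests on little evidence, so she should check it against targets known to be dispensable.

**2. How likely is a failed gene to be essential?**

Assuming essential genes always fail, the probability is p / [p + (1 − p)f], where p is the essential fraction and f is the failure rate among dispensable genes. For a redundant family with p = 0.05 and f = 1/6, it is only about a quarter.

**3. What should she report?**

She should label all four "Undetermined (no integrants recovered)" and exclude them from any essential count. To resolve them, she can find verified earlier knockouts, or excise each gene conditionally, confirm the excision and compare growth with mock-treated controls for about four cycles. A gene earns "Essential" only if verified inactivation stops proliferation.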